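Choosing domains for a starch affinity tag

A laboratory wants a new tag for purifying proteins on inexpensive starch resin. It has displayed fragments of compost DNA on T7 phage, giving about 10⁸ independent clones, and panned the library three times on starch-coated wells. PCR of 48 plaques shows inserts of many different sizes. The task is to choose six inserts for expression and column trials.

The choice must wait, because these plaques are probably background. On glycan-coated wells, net enrichment may be only 10- to 15-fold per round, even with multivalent display and sugar elution. Three rounds would lift a clone from 10⁻⁸ to roughly one in 30,000 at the higher rate.

The number of rounds required is n = log(target odds / starting odds) / log(E). Here, odds are f/(1−f) for clone fraction f, and E is enrichment per round, including amplification. Reaching 10% takes six or seven rounds, so plan eight in total.

Continue from the third-round lysate, eluting with a competing sugar such as maltose. Alternate 3% BSA and 5% skim milk every two rounds, and archive each pool, since long selections leave few sequences. Sequence inserts whose sizes recur, and advance only those whose purified proteins bind starch. There may be fewer than six.

The assumed E rests on limited evidence. Calibrate it by diluting a known binder into insertless phage and following its frequency by plaque PCR.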